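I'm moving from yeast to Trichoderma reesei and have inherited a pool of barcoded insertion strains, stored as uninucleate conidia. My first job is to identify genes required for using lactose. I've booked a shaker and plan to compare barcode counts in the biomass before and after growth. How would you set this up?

Grow the pool on agar and collect new conidia. Liquid mycelium can give nearly unrelated replicates, correlating around 0.1, whereas plates give roughly 0.6.

Reserve some fresh conidia, then spread replicates on minimal agar with 1% lactose or 1% glucose. Mix and sequence each replicate's mature spores. Average log2(final barcode frequency / reference frequency) per gene, and require depletion against both the reserved sample and glucose, which filters out general sporulation defects.

Support comes from a single species, so check replicate agreement and known lactose mutants in a small run first.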